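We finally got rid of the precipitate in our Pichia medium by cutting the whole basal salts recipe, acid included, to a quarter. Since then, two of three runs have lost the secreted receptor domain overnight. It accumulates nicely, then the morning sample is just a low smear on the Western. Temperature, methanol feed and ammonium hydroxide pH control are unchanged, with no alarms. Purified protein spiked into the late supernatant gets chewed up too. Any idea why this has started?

The likeliest cause is nitrogen shortage, which may trigger protease release. Neutralizing the phosphoric acid is what loads the medium with ammonium, so quartering the acid also quartered that reserve. It can run out with pH still on target.

To check, measure ammonium in saved evening and morning samples, comparing the failed runs with the good one. Next time, put 5 g/L ammonium chloride in the starting medium, before adjusting the pH, since proteolysis can start too abruptly for sampling to catch. Top up to stay above roughly 50 mM, checking before you leave. The extra salt may mean diluting before ion exchange.

If ammonium was ample, suspect phosphate, magnesium or potassium depletion, and feed those salts, keeping phosphate and magnesium stocks separate. Meanwhile, inducing at 20 to 22 °C and harvesting in the evening should protect the product.

Failing that, return to the old recipe, since its precipitate is generally harmless.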